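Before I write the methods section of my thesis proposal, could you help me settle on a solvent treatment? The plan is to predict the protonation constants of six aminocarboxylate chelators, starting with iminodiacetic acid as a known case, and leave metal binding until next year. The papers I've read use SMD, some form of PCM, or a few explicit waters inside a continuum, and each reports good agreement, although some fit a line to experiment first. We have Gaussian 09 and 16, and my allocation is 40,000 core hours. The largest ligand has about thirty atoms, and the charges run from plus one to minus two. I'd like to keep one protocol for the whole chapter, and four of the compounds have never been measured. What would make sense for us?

I'd use SMD with a linear calibration, since related ligands share much of their error.

1. In Gaussian 16, run M06-2X/6-311+G(d,p) optimizations and frequencies in SMD water, which keeps zwitterions intact.
2. Search conformers and protonation sites at every charge with CREST, then refine and Boltzmann weight those within about 3 kcal/mol.
3. Fit against 15 to 20 measured constants from related compounds at one ionic strength, treating amine and carboxyl groups separately.
4. Keep iminodiacetic acid out as a test, and report cross-validated errors.

Errors of 0.5 to 1 log unit are realistic, and 40,000 core hours should be ample. Name explicit waters as your fallback if the dianions remain outliers, since they help with concentrated charge but complicate sampling. PCM also works once calibrated. If you need unfitted values, try Gaussian 09's D-PCM with UAKS radii, escaped-charge compensation (ICOMP=4, G03Defaults) and computed water and hydronium. That suits amino acids, but check it on your known chelators first.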